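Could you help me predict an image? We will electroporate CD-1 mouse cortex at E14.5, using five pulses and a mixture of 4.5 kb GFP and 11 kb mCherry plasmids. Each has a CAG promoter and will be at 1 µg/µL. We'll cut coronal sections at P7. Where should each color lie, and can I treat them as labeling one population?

You are sending two lengths of DNA into a thick tissue under the same field. Those are much the conditions for electrophoretic separation, and the shorter molecule probably gets farther before the pulses end.

GFP should thus reach older cells already moving away from the ventricle, while mCherry mainly enters those lining it. The lining cells produce later-born neurons, which climb past their predecessors. You might expect the red plasmid, with fewer copies, to dilute out first and mark only early, deep neurons, but that would have you assigning birth order backward.

Expect superficial neurons with both colors and a deeper fringe with only green. The larger plasmid marks a later-born subset, so the labels aren't interchangeable. Mean depths typically differ by roughly 30–40 µm, less than the spread of either band, though that estimate rests on limited evidence and your pair may differ.

Raise mCherry to about 2.4 µg/µL to equalize molarity, expecting the bias to remain. Measure soma distances from the pia, compare within each brain, and swap fluorophores to test for a brightness artifact. If you need one population, make the plasmids equal in length and confirm similar supercoiling on an uncut gel.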